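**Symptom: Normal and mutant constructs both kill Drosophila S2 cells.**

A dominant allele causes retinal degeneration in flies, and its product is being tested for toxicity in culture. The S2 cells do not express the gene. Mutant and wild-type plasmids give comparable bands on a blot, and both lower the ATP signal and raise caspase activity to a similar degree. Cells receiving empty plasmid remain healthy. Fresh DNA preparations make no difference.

**Possible cause:** The cells may express a functionally redundant paralog. Adding wild type on top of it may be harmful in itself, concealing toxicity specific to the mutant.

**Action:** Measure candidate paralogs in your S2 stock. If one is abundant, treat cells with either control dsRNA or dsRNA against it, avoiding regions shared with your construct. Once the protein is depleted, transfect each group with empty, wild-type and mutant plasmids. Confirm depletion and matched expression at harvest, and check that depleted empty-plasmid cells stay healthy. Divide each signal by the empty-plasmid signal for the same dsRNA, then test the construct-by-dsRNA interaction over independent experiments.

**Interpretation:** If depletion relieves wild-type toxicity but the mutant still kills, a toxic gain of function is supported. An inactive mutant should behave like empty plasmid. Verify with a nonoverlapping dsRNA, then at endogenous expression in flies. If both constructs still kill, recheck depletion and titrate expression.

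**Limit:** This cause has little direct evidence behind it, so let the knockdown decide whether it applies to your gene.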